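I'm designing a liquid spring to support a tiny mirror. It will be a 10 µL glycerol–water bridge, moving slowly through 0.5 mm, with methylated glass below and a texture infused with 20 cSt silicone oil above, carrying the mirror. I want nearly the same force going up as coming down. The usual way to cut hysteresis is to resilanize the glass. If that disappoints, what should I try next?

Look at what can pass between your two surfaces. Improving a dry finish may achieve little if a lubricant migrates onto it in service, and a lubricant that beads instead of spreading can make an edge harder to move.

In your spring, oil cloaks the bridge and reaches each freshly prepared slide. You could go through many coating batches, blaming the chemistry, or add oil in the mistaken hope of making the glass slippery.

Silicone oil only partly wets methylated glass, and probably leaves a pinning ridge. The angle there sweeps some 30° instead of the dry 14°, never levelling off, while the infused end supplies nearly all the movement. First film both ends to confirm that pattern. Then put the infused plate underneath. Having it on top increases force hysteresis, probably because gravity helps the oil across, though inversion won't necessarily stop transfer. If the loop is still too wide, replace the glass with a second infused texture, which can retain a continuous film, and check the loop again with a force sensor.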